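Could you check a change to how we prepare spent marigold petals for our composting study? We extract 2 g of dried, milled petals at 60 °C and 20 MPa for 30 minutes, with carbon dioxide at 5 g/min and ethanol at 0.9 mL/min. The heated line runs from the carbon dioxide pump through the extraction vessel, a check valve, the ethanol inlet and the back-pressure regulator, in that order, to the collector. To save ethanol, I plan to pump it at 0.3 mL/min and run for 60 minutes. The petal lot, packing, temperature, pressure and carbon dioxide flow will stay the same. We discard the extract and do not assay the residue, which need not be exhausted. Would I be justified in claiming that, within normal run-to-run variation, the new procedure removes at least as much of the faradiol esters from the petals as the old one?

Cutting the ethanol flow to a third would matter if ethanol were helping to dissolve the esters out of your petals, since a longer run does not necessarily make up for a weaker solvent, though results on this differ between labs. But look at where it enters your line. The inlet comes after the extraction vessel, with a check valve between them to stop backflow. Your petals are therefore extracted by carbon dioxide alone in both procedures, and the ethanol only helps carry the extract through the regulator to the collector.

With temperature, pressure, flow, lot and packing unchanged, the first 30 minutes of your new run are, for the petals, the same as the whole of the old one. You then continue for another 30 minutes, taking the total carbon dioxide from 150 g to 300 g. That second half may remove a good deal more or very little, depending on what remains accessible, but fresh carbon dioxide cannot put back esters that have already left. Because you claim only to remove at least as much, you do not need to know how close either run comes to exhaustion.

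Could the lower ethanol flow affect the vessel indirectly? Less rinsing might let waxy extract settle in the regulator or collection line. Those deposits would lower your recovery, but they are already out of the petals, and you discard the extract anyway. They would matter only if they blocked the line enough to disturb pressure or flow. With just 2 g of petals, a heated line and ethanol still running, that seems unlikely, and it would show as a failure to hold your usual settings.

So yes, you are justified, and I am confident of that without a residue assay, although I could not tell you how much extra is removed. Go ahead with the change as planned. It will bring your ethanol use down from 27 mL to 18 mL per run.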